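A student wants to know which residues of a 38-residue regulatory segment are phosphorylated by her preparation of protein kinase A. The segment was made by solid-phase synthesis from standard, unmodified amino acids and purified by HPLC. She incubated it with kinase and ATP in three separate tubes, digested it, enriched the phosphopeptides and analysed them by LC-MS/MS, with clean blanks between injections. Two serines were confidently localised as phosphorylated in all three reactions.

A hasty answer would dismiss these two serines as possible background, and so withhold a conclusion that the data support.

**Question 1. When can a confidently identified site have nothing to do with the added kinase?**

This can happen when the substrate was made in cells, including E. coli. The host may phosphorylate a little of it, or a kinase may copurify with it and act once ATP is supplied. Enrichment makes such traces visible, often in only some runs, and localisation scores say nothing about their origin. For such material, you take at least three substrate-plus-ATP reactions through the same processing and credit only sites that rise reproducibly above them. Laboratories report differing amounts of this background, so check any expressed batch yourself.

**Question 2. Does that concern apply here?**

It does not, because the segment was chemically synthesised from unmodified amino acids. It has never been in a host cell and brings no host enzymes with it. The clean blanks also argue against carryover. The kinase preparation is therefore the source of the phosphate, and the usual reading is right.

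**Question 3. How should she finish the analysis?**

She should first filter the identifications at her usual false discovery rate and confirm that the peptides belong to the segment. Next, she should inspect the fragment ions that distinguish each serine from neighbouring candidates. She should then combine all peptides covering each site and record that both sites appeared in three of three reactions. After that, she should check sequence coverage, since a poorly detected region could hide another target.

She can then report that her kinase preparation phosphorylates both serines in vitro. Saying which is preferred would require occupancy measurements, and saying that either is used in cells would require cellular evidence.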